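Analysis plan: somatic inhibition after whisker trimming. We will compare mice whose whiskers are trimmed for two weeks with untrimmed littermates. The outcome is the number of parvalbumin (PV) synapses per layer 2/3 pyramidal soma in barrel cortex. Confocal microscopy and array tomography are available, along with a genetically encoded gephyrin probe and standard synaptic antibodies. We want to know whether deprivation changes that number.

Gephyrin is undetectable at roughly one fifth to one third of inhibitory synapses on these somata, including PV synapses. Requiring it therefore undercounts them. In confocal images made with a genetically encoded probe, about 60% of touching PV boutons can lack signal, although some of those may synapse on other cells. We will use neither gephyrin nor contact alone to define our outcome.

The primary count will come from array tomography of serial 70 nm sections, analysed blind to treatment. A synapse must show GAD, VGAT and synapsin together on at least two consecutive sections, with adjacent GABA-A receptor α1 on at least one. PV and gephyrin will be scored after the list is fixed. The definition is grounded in practical experience, with no direct comparison behind it, and excludes synapses whose α1 is undetectable.

Because results differ across laboratories, we will check gephyrin in about three mice from each group. An observer who cannot see that channel will select about 100 PV/VGAT contacts per mouse with α1 facing the soma. Each will then be scored for gephyrin in every plane using our usual method. Adjacent dendrites will serve as the staining control, and displaced channels will give the chance overlap.

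If nearly all contacts are positive in both groups, well above chance, gephyrin-based PV counts will be acceptable. If not, we will examine the negatives at high resolution and rule out gephyrin-based counts once they are confirmed as synapses. This check reveals undercounting but cannot distinguish scarce protein from failed detection.

Should we find undercounting and need confocal imaging for throughput, we will try a cell fill with PV, VGAT and α1, validating it at higher resolution before use.

We will average counts within each mouse and treat mice as the replicates. The conclusion about trimming will rest on receptor-defined PV synapses per soma, with the gephyrin-positive fraction reported separately.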